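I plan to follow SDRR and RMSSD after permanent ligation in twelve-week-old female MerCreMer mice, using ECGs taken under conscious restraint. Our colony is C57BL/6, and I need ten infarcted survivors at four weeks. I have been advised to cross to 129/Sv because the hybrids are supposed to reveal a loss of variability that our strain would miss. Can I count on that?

Not enough to switch without a pilot. In restrained MerCreMer mice, heterozygous hybrids do fall roughly 60–80% below unoperated controls from about day 3 to day 28, while C57BL/6 homozygotes barely move. However, that drop includes whatever surgery contributes, and results vary from lab to lab. The cross also costs animals, since about half of the infarcted hybrids die.

Start with the colony you have. Compare both indices between ligated and sham females, using stored traces or ten-minute recordings a week after surgery. A clear reduction means you can skip the cross.

If there is none, although infarcts are verified and the groups are large enough, pilot ligated and sham F1 hybrids. Expect baseline variability three to four times higher, but judge them only on whether ligation lowers it relative to shams. If it clearly does and the losses are acceptable, ligate 20–25 hybrids to obtain your ten survivors, add shams, and record on days 3, 7, 14 and 28.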